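To locate a protein on yeast DNA, researchers attach a nuclease and compare its cuts with those of unattached nuclease. A mutation that increases the unattached enzyme inflates the divisor, making binding appear weaker even where it persists.

In immunology, a protein fragment's display may be divided by the surface total of the molecule presenting it. Extra fragments can lift that total, probably by relieving a shortage, which mutes the apparent gain. In each case the experiment alters its own yardstick.

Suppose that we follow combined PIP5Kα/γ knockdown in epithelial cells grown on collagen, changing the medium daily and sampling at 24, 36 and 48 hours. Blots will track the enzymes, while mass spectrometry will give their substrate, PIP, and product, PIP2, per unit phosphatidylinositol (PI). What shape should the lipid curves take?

Here too the yardstick comes from manipulated cells, so each curve will combine two responses. PI stands where the unattached nuclease and presenting molecule stood. Those rise, whereas PI can fall by 48 hours despite normal viability, although the evidence is narrow and the timing uncertain. PIP2/PI may consequently stay level while PIP2 declines, and PIP/PI may climb without any accumulation.

Do not read such curves as developing compensation until PI is shown to be constant. Plot it against its internal standard at each time, with matched controls and cell counts. Where it shifts, use an independent input measure, and label changes undetermined if the scatter is too great. Then replace the knockdown with a 30-minute inhibitor dose series, verifying PI at every dose.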